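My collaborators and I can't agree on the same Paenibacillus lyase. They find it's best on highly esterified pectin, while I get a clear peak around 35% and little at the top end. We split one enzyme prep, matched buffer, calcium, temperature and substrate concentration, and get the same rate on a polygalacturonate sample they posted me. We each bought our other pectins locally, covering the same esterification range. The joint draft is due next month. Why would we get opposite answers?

My best bet is the pectins, since your polygalacturonate rates agree. Commercial pectins differ in chain length, and some lyases run faster on shorter chains, so one fragmented or mislabelled product could fake their preference. The same percentage can also hide different methyl patterns: blockwise de-esterification leaves cleavable stretches even in highly esterified pectin, while random de-esterification leaves few. Theirs may be shorter or blockier at the top end.

Next, check the datasheets for acetylation (especially in beet pectin), amidation and added sugar, any of which could skew either series.

Swap powders and both run the two sets side by side, freshly dissolved and matched for galacturonic acid. If the preference follows the powder, remeasure esterification, run size-exclusion chromatography and compare pectins of similar size. If those still disagree, have blockiness tested by endopolygalacturonase fingerprinting. If it follows the lab, compare stock preparation, since heat and alkali strip esters and break chains.

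For the paper, share one series made from a single parent pectin, ideally using both cold alkali (random) and plant methylesterase (blockwise), and check that the sizes still match.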